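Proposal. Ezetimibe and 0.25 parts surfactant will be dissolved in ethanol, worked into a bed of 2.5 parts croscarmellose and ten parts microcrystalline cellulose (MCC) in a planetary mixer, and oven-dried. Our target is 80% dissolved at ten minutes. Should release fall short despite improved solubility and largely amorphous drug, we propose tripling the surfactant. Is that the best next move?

Review. Your fallback changes an amount while preserving a process in which all the solids dry together. When a material is soluble enough but slow, the obstacle may lie in how it was assembled. Raising the amount that can dissolve need not remove that obstacle.

In this formula the suspect is MCC's passage through the wet mass. Ezetimibe dried with it can show matrix-like aggregates, though these are not a proven cause, and tripling the surfactant can leave release unchanged. You could spend your contingency and abandon a workable composition.

Change the sequence first, since favourable solubility and crystallinity are no promise of speed. Work the solution into the superdisintegrant, croscarmellose, by itself. Give it a day at 40 °C, sieve to 0.3–0.85 mm, and only then mix in the MCC. Early ezetimibe release can be about twice as high this way. However, drying with MCC sometimes helps, and labs do not agree, so run the new batch beside a dry blend and your original preparation at matching composition and sieve fraction. Then adjust surfactant using early dissolution from the better route.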